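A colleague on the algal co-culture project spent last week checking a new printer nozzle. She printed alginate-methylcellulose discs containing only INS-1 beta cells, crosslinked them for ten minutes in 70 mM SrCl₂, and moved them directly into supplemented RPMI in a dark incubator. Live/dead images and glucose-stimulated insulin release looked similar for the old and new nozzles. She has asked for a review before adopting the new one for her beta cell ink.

Compare the live fractions first, dividing live cells by all cells counted in each disc. Those counts should carry the decision, because a small surviving population can still give an acceptable insulin stimulation index.

The move from strontium directly into RPMI would deserve attention if the prints contained Scenedesmus. Those algae can die in the days after such a move, and they need five minutes in TRIS-phosphate medium immediately after crosslinking. Her discs contain only INS-1 cells. With no algae to protect, the soak has no purpose here, and her ordinary transfer was correct.

She can finish the analysis in the normal way. She should count fields at matching depths and culture ages, average them within each disc, and treat discs as the replicates. She should then divide insulin released at high glucose by insulin released at low glucose, and report the absolute amounts beside that ratio. If the counts bear out her impression that survival is good and similar with both nozzles, she can adopt the new one and keep her handling unchanged.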